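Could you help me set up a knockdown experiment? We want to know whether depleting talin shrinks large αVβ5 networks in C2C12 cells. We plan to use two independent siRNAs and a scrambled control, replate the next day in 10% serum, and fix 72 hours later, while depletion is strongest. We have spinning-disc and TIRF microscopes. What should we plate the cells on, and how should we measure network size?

Off-target effects are the usual concern, but your two independent siRNAs give you a reasonable guard against those.

I would think harder about the fact that your treatment lasts only days, and the thing it is meant to shrink has to form within that time. When controls haven't yet built a structure, an assay can't register its loss. Nor does supplying a receptor's binding partner guarantee prompt assembly.

For αVβ5, the tempting partner is vitronectin. Expect it to give focal adhesions at one day, small reticular adhesions around four, and large networks by about ten. At 72 hours your controls would have next to no large networks, so you could not detect shrinkage and might decide that talin makes no difference.

Replate on fibrillar collagen I, where these cells make networks in one to three days. Nobody knows why, and the advantage rests on images rather than counts, so first try untreated cells on both coatings at 24, 48 and 72 hours. Combine eight volumes of cold rat-tail collagen (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, aiming for pH 7.4. Spread a very thin film on chilled coverslips, set it for 30 minutes at 37 °C in 5% CO₂, and keep it wet.

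Take size from the interconnected regions that stain for both αV and stonin1. These are mostly clathrin-free, so record clathrin plaque area as a separate measurement.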